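Yeast two-hybrid is meant to tell me whether two proteins bind. It reports from the nucleus, so people cut the anchoring tails off membrane proteins. I read that this can erase real interactions, possibly because the tail region forms the binding surface or lines the partners up.

My other reading was on clipping sugar chains to tidy mass spectra. In one alpha-1-antitrypsin variant, a fucose sugar favours capture of the enzyme elastase, but the benefit vanishes once the chain's tips are removed. The fucose, still attached, probably worked by positioning them. Both shortcuts discard something that was helping.

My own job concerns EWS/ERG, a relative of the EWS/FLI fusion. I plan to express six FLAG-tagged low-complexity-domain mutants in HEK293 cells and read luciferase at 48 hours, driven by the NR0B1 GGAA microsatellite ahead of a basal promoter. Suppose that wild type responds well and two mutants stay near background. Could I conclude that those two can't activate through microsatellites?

I too would be judging a piece cut from a larger whole, and a piece can underperform when its neighbours normally support it. My repeat corresponds to the tailless protein, and the omitted promoter to the tail. The error would run towards declaring working mutants dead.

With EWS/FLI, a mutant can barely stir the isolated repeat yet equal wild type on the native promoter, perhaps helped by nearby factors. That rests on one mutant, so for EWS/ERG it's only a suspicion. Still, I could conclude no more than that the repeat alone is insufficient.

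I'll run all six on about 1.6 kb of native NR0B1 promoter alongside the isolated repeat, with wild type, empty vector and an EWS-domain deletion at comparable protein levels. Because that EWS/FLI mutant restores only some endogenous targets, I'll also check cellular genes. I'll write "inactive in these assays" only for mutants that fail both reporters.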